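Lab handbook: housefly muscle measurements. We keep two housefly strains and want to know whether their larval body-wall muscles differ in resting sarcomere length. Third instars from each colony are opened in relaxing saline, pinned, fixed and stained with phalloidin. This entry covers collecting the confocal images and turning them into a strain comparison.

Comparing raw strain means can mislead. In Drosophila, sarcomeres lengthen with body size even within an instar, so a smaller strain can look defective.

1. Choose similarly sized larvae of normal shape. Shape can matter, as Drosophila's Tubby marker shortens sarcomeres.
2. Measure sarcomere length and attachment-to-attachment fibre length in one identified muscle. Pin consistently, since stretching raises both.
3. Plot one against the other for each strain in a pilot. Findings differ between labs, and houseflies need their own check.
4. **Fix a shared fibre-length window before comparing strains**, so that you compare muscles of similar size. Derive it from your overlap, because the 400–500 µm used in Drosophila may not transfer.
5. Average eligible fibres per larva, report exclusions and confirm that fibre lengths balance. A gap that disappears may reflect size alone.
6. If strain itself alters fibre length, matching can conceal a real effect. Report unmatched results too, and compare body mass.
7. Measure crawling before interpreting any remaining gap, because reduced contraction can lengthen sarcomeres.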